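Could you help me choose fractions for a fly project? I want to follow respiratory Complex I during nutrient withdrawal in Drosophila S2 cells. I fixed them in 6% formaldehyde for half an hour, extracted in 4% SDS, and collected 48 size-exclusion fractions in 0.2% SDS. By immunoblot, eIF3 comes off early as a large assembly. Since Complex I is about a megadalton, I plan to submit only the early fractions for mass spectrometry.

Submit the late fractions too, because most Complex I subunits may be there. Formaldehyde can preserve cytosolic eIF3 yet leave a matrix-facing complex with too few covalent links to survive SDS. That expectation comes from limited evidence in human cells, so test it in your fed fly cells first. Locate several Complex I subunits across the whole run, then repeat with an unfixed, mild-detergent extract. If they are assembled natively but monomer-sized in SDS, use native separations for the nutrient comparison. Choose fractions by assembled mass only after confirming crosslinking in that compartment.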